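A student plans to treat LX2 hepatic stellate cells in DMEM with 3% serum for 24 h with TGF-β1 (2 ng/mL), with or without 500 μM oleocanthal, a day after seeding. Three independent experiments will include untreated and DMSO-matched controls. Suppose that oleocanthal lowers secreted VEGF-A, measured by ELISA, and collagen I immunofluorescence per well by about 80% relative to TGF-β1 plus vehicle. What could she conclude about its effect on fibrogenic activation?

Both readouts depend on how many living cells remain in the well. Losing about 80% of the cells would produce the whole result without any change in activation per cell, and the DMSO control accounts only for the solvent.

Loss on that scale is likely. Oleocanthal is a reactive dialdehyde that modifies proteins and can damage lysosomal membranes. Its cellular effects generally occur at low to tens of micromolar, where toxicity already appears in many lines. The planned 500 μM is roughly ten or more times higher, and 3% serum offers little protein to bind it. Over 24 hours, LX2 cells will probably round up, die and detach, with further losses during staining. Equal falls in two different outputs fit that explanation well.

She could conclude only that the treatment lowers VEGF-A and collagen I per well, most probably through cytotoxicity, so the result would not establish an antifibrotic effect. She should test roughly 0.5–50 μM with nuclear counts and a live/dead stain, then use doses that preserve cell number and about 90% viability. Lower collagen I, α-smooth muscle actin and VEGF-A per viable cell at those doses would support reduced activation. Normalising the 500 μM data would not rescue them, because the survivors would probably be injured too.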